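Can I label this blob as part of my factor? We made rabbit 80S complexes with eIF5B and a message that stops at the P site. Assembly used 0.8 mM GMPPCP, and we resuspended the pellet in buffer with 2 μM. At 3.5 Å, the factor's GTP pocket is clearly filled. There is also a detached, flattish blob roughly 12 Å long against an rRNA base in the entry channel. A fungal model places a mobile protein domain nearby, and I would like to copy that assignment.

Try GMPPCP first. Your message leaves the entry channel empty, and surfaces that normally hold RNA can hold a free nucleotide. A filled GTP pocket does not prevent a second copy from binding elsewhere.

The 2 μM figure is misleading because the ribosomes first saw 800 μM. Add the assembly concentration times the fraction of final volume carried over: just 2% would bring you to 18 μM. Release could also be slow, so a guessed Kd excludes nothing.

Compare the blob with the nucleotide in your GTP pocket. That is about 0.5 kDa, whereas a 70-residue domain is about 8 kDa and should show secondary structure. Proximity in a fungal model cannot make up that difference.

Look for a stacked base and phosphates near basic residues or magnesium. Compare other additives and ions, refining against one half-map and checking the other. If GMPPCP holds up, write "consistent with GMPPCP, probably from reconstitution at 0.8 mM" and attach no mechanism. Otherwise, leave ambiguous density unmodeled. Such retention is only tentatively documented, and omitting or replacing the analog is the direct test.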